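A control with effects of its own can swallow the effect being sought. That links two things I've been reading. In mouse optogenetics, the light alone, possibly by distracting the animals, can wipe out their normal preference for a new maze arm. Disrupting memory then has nothing left to take away.

In people, solitary viewing of nature footage under low light brings on mild feelings of unreality. A method designed to induce those feelings looks feeble when judged against it. Neither control is as empty an experience as its name suggests.

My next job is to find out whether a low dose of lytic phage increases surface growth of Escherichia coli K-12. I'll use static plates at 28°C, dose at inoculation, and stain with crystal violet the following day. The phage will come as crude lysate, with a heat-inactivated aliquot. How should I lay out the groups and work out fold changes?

That aliquot would be my light without the switch, or my nature footage. It can't infect, but it is full of heated cell remains. If the bacteria respond by attaching, I could miss a real increase. I needn't invent a new task as those researchers might, since I can simply leave the lysate out.

Heated phage stock can increase biofilm in Shewanella, with no known mechanism and inconsistent results across laboratories. That tells me to check E. coli, without telling me the size or direction to expect. I'll run equal volumes of live stock, identically diluted heated stock and plain medium. Medium will be the denominator within each experiment, after blank correction, and I'll analyse the heated aliquot as a second treatment.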